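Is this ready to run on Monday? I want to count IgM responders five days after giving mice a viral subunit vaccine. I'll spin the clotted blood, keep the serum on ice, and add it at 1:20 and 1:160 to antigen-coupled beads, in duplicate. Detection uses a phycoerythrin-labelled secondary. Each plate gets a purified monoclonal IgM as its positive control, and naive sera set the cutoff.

Almost, but your control is clean and your samples are crude. Substances that inhibit detection arrive with the sample, so a pure control never meets them. Sequencing has a similar trap: USER II enzyme opens free hairpin adapters readily, but few in a completed ligation, where an unknown leftover probably inhibits it.

Your monoclonal will escape the complement in that fresh serum, which can lower signals two- to tenfold. Weak responders could be scored negative on a plate that passes its control. The 1:160 wells are no safeguard, since dilution can recover abundant IgG without recovering scarce IgM.

Findings elsewhere are inconsistent, so add one comparison first. Hold aliquots of day 5 and naive sera at 56°C for 30 minutes before diluting, and run them beside untreated aliquots. If responders become easier to distinguish, heat everything and count at 1:20. Recalculate the cutoff from about 25 heated naive sera, because the unheated cutoff could give false positives.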